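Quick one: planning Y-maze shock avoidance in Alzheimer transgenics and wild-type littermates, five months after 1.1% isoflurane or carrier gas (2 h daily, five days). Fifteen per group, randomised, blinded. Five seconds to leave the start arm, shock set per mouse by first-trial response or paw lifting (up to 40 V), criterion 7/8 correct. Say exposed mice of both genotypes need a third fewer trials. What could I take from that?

Let's follow a mouse into the maze. Its last anaesthetic was five months ago, so the drug and any grogginess are long gone. It is put in the start arm, has five seconds to move, and gets a foot shock until it reaches safety. Over repeated trials it has to learn when to leave and where to go. What drives it is how unpleasant the shock feels.

So we should ask whether individual settings could give the exposed mice a stronger incentive. Voltage is a poor guide to sensation because paw resistance and sensitivity vary, and adjusting to a behavioural response is meant to even that out. To save a third of the trials, the exposed mice would need consistently more effective shocks in both genotypes. A blinded operator using one rule has no way to favour them, and a lasting change in sensitivity after light isoflurane is unlikely and would be largely offset by the adjustment. We can compare the recorded voltages and the numbers reaching 40 V, but we wouldn't expect them to explain the result.

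Next, is our mouse still learning by the later trials, or just freezing or bolting? Five seconds does reward a quick starter. However, running quickly won't by itself produce seven correct choices out of eight, and we would need a sizeable change in activity or fear persisting for five months. That is possible but has no particular support here. Scoring late departures separately from wrong arms would show which component improved.

Provided the difference is statistically sound, we can take it that earlier isoflurane exposure improved acquisition of this avoidance task five months later, with no sign of lasting impairment on this measure. Since wild types benefit too, the effect is not specific to Alzheimer pathology. It doesn't by itself show reduced amyloid, better long-term retention or a general improvement in memory.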